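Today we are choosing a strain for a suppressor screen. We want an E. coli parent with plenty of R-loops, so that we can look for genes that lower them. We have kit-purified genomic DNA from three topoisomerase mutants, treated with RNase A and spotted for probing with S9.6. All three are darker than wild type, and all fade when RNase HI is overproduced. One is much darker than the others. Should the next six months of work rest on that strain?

We cannot choose yet. S9.6 also binds double-stranded RNA, which can survive the kit's RNase A. That RNA can rise in R-loop-prone cells and fall with RNase HI overproduction, so rescue does not identify the signal.

Take two 300 ng aliquots of every preparation. Give both 2 units of RNase III, and give one RNase H too. After three hours at 37°C, purify and blot equal amounts together. Subtract each double digest, which should be nearly blank, from its partner. Choose your parent by that difference, because only that part counts as hybrid.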